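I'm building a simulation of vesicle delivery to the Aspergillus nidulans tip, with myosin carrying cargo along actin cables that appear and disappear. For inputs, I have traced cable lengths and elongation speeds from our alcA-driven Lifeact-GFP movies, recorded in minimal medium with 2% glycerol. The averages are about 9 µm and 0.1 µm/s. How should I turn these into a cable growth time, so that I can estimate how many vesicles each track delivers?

Dividing those averages would give you tracks that persist far too long. On glycerol, alcA produces enough Lifeact to stabilize cables, making them about three times too long and six times too slow.

Record new movies after overnight growth at 28°C in minimal medium with 2% threonine and 0.01% glucose. This blend of inducer and repressor expresses less Lifeact and largely restores dynamics. Then divide each cable's final length by its elongation rate, expecting around ten seconds or less. Validation is sparse and some bias may remain, so check against a separate GFP-tropomyosin strain grown on glycerol.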